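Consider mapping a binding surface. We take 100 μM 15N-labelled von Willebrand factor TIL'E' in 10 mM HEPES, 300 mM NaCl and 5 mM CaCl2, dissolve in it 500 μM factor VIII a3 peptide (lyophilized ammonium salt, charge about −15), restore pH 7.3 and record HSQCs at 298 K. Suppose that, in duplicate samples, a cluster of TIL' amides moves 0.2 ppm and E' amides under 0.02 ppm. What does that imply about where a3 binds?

The obvious reading is that a3 binds TIL', since a cluster of amides there moves at least ten times as far as those in E'. We might wonder whether so highly charged a peptide could move peaks simply by changing the salt concentration. At 500 μM and about fifteen charges per molecule, it brings roughly 7.5 mM ammonium into a buffer already containing 300 mM NaCl. That adds only a few percent to the small ions present, and even allowing for the peptide's own charge, screening changes little. We would expect small, scattered shifts of around a hundredth of a ppm at most, far short of a localized 0.2 ppm. We have also restored the pH and avoided dilution by adding solid peptide, and the nearly stationary E' amides in the same tube argue against a general solvent effect.

The straightforward reading holds. We conclude that a3 binds TIL' at or immediately around the shifted cluster, with little or no involvement of E'.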